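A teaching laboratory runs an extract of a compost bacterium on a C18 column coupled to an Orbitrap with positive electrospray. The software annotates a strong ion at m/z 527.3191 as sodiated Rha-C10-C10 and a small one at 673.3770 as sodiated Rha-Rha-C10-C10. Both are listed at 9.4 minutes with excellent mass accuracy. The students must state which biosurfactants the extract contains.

A quick answer of "both" may include a compound that was never in the vial.

**Why could a correct formula mislead?**

Mono-rhamnolipids can apparently gain rhamnose during electrospray. The resulting ion has the exact di-rhamnolipid formula, so neither resolving power nor sugar loss in MS/MS establishes production. Calling 527 a fragment of 673 could even discard the real product.

**What should the students examine first?**

They should overlay the two extracted ion chromatograms. A genuine di-rhamnolipid normally leaves C18 before its mono partner. If the weak 673 trace shares the apex and shape of 527 and has no peak of its own, they should report putative Rha-C10-C10 with a probable source artifact.

**How can they confirm which ion produced which?**

Real di-rhamnolipids also shed rhamnose, so intensity is not proof. The students should inject both standards separately, confirm that the gradient resolves them, and compare retention times. Because evidence for sugar addition is limited, they should also check whether pure mono-rhamnolipid at a similar concentration gives 673 on this Orbitrap.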